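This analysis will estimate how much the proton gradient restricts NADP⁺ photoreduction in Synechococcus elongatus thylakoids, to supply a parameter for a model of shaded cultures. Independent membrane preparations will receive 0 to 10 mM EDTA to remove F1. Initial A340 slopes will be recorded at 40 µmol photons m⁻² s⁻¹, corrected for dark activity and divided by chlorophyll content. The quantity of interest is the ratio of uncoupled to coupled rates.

The conventional estimate would divide the plateau rate by the untreated rate. We will not use it, because EDTA also extracts phycobilisomes, lowering light capture as uncoupling increases. These antennae lack chlorophyll, so the bias survives normalization and can make a twofold effect look like a gain of one third.

The primary ratio will therefore come from reconstituted samples. After washing into 10 mM MgCl₂ buffer, every sample, including controls, will receive purified phycobilisomes (about 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll in 1 mL). Binding will proceed for 20 minutes in darkness at room temperature, followed by pelleting. Antenna input will be increased until rates level off.

An EDTA dose will count as fully uncoupling only if its reconstituted rate approaches that of reconstituted, unstripped membranes with 2 mM ADP and 5 µM FCCP. The same control without FCCP will supply the denominator.

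The expected sizes rest on one Synechocystis strain at one intensity. We will check their relevance by immunoblotting for phycobiliproteins and F1, and by reporting rates before and after reconstitution.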